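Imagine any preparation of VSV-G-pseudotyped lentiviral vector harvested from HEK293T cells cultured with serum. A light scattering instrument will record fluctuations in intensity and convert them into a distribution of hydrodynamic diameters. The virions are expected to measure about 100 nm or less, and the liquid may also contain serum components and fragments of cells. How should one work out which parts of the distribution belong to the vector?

The instrument measures a diffusion coefficient D and calculates diameter as d = kT/(3πηD), where k is Boltzmann's constant, T is absolute temperature and η is viscosity. Virions stuck together diffuse as one object. This vector does cluster, giving a peak near 400-500 nm, so diameter alone cannot separate it from debris. Nor can a 0.2 µm filter, which removes the peak and about half the p24 from PBS-diluted harvest. The true size distribution must therefore be measured unfiltered.

Identification requires something that releases the virions. Clusters persist when the ratio of serum protein to virus is low. Plain buffer divides both terms equally and changes nothing. Diluting tenfold in calcium-free PBS while bringing FBS to 10% v/v raises the ratio enough to disperse them.

Serum adds its own scattering, so define net signal as sample intensity minus matching blank intensity. Obtain it promptly for tenfold dilutions with and without serum, before and after filtration, at fixed attenuation and position and below pH 7.4.

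Released virions pass the filter. Hence, if serum removes the large peak and the net signal survives filtration, conclude that the peak was clustered vector.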